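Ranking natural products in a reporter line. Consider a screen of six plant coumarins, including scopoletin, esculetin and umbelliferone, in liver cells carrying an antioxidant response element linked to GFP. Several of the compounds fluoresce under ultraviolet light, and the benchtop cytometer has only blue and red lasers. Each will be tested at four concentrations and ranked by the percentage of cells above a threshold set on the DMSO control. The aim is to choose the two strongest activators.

A hasty ranking could reward a coumarin for merely brightening negative cells past the threshold. The UV-excited compound trans-Ned 19 adds GFP-channel signal in mouse CD4+ T cells without a UV laser, and coumarins might behave similarly.

Treat the parental line, which lacks GFP, with DMSO or each compound's top dose, handle it like the reporter line, and apply the DMSO threshold. Keep that threshold wherever the two match. Where treated cells shift or cross more often, a defensible course is to set each concentration's threshold on equally dosed parental cells. Choose the two leaders only after this check.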